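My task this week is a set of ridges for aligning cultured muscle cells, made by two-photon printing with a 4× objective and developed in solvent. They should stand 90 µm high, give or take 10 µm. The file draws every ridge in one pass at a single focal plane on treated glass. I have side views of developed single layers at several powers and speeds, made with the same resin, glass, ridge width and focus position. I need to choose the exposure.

A hasty prediction from single layers would get the finished height wrong if these ridges were stacks. With low-magnification optics, layers can overlap geometrically and still deform or part in the developer, possibly because they touch only through lightly cured edges. Usable spacing can then be several times smaller than a layer's height, and I would need developed multilayer blocks to find it.

But this file has one focal plane. There are no joints between layers and no vertical spacing to choose. With N = 1, the expression (N − 1)s + h is simply h. My images already show the kind of object I am making, after the solvent has acted on it, so I can read the settings straight from them.

1. I'll discard any power and speed combinations whose layers washed away, leaned or lifted. Being visible just after writing does not count as surviving.
2. For the rest, I'll measure from the glass surface to the top of the layer and plot that height against power for each speed.
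3. I'll pick a combination giving close to 90 µm, interpolating only between settings that survived. If several qualify, I'll favour a fast one that sits comfortably above the survival threshold.
4. I'll keep the glass treatment, in-plane line spacing and development procedure the same. The focus position must match too, because it determines how much of the exposed volume lies above the glass.
5. I'll write the first patterned coverslip, compare it before and after development, and check that ridges at its centre and edges stand between 80 and 100 µm. If they do, I'll print the remainder.

A spacing sweep on tall blocks would calibrate a setting this design never uses. The single-layer heights are the right evidence, and I am going ahead with them.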